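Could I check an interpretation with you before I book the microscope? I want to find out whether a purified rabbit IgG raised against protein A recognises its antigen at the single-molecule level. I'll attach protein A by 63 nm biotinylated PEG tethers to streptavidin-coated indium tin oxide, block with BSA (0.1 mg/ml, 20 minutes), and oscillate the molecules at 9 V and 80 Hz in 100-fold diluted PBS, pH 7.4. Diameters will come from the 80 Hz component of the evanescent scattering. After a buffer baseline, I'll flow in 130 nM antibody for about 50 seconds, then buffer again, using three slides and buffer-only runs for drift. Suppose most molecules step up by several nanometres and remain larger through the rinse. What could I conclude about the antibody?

The difficulty is what protein A does besides serving as your antigen. It binds the Fc region of rabbit IgG tightly, typically with roughly nanomolar affinity, whatever that antibody recognises. At 130 nM, a rough association rate of 10⁵ to 10⁶ per molar per second gives binding within seconds to about a minute, and the complex should outlast a short rinse. Adding a 150 kDa IgG to the much smaller protein A could therefore produce your entire result. Diluted PBS at pH 7.4 will not prevent this, BSA will not block it, and buffer-only runs cannot reveal it.

Antibody charge could also alter the oscillation and bias the apparent diameter, but that mainly affects the size of the step, and a lasting change on individual tethers would still suggest binding.

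You could conclude that the IgG binds tethered protein A, but not that it recognises it through its antigen-binding sites. Non-immune rabbit IgG would very likely give the same steps. Before booking, prepare Fab or F(ab′)₂ fragments, remove Fc and intact IgG, and make matching non-immune fragments. Steps with the immune fragments alone would demonstrate recognition. F(ab′)₂ should give the larger, longer-lived signal.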